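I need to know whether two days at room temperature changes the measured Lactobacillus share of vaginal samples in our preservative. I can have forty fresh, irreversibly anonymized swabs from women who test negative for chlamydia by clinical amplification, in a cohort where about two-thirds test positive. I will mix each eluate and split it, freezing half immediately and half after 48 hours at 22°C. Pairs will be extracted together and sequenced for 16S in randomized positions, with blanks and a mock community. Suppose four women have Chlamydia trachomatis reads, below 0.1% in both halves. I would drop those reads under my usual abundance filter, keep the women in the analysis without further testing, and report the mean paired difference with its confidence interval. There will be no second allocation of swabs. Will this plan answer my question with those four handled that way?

A few Chlamydia trachomatis reads in women who tested negative could have several sources. With two-thirds of the cohort positive, slight carryover during collection or handling is plausible, as is index misassignment if positive samples share the run. A missed infection is also possible, although clinical amplification is generally more sensitive than 16S sequencing. Finding reads in both halves cannot settle this, since anything introduced before the split would appear twice.

Would any of those explanations change my answer? Removing reads that make up less than 0.1% of a sample shifts its Lactobacillus share by at most about a tenth of a percentage point, and filtering both halves alike should shift their difference even less. A truly infected woman still provides a valid comparison, because her sample is its own control. Further testing could not benefit her either, since irreversible anonymization leaves no way to return a result.

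The reads would matter more if they signaled contamination heavy enough to make all my samples resemble one another. Traces in four pairs do not suggest that, and the blanks and mock community are there to reveal it. Mixing before splitting, extracting pairs together and randomizing positions leave little room for processing to imitate a storage effect. During storage, lactobacilli might grow while some of their DNA degrades, but the net change in measured share is exactly what I want to know.

Forty pairs will give a 95% confidence interval extending about a third of the standard deviation of the differences on either side of the mean. Samples that are almost entirely Lactobacillus may move very little, so the estimate will apply to communities like those I sampled. Excluding four women would widen the interval by roughly five percent and discard irreplaceable material without removing any identifiable bias.

I cannot know the interval's width in advance, but I am confident these reads will not distort it. I will apply the usual filter, keep all forty women without further testing, and report the paired difference as planned.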